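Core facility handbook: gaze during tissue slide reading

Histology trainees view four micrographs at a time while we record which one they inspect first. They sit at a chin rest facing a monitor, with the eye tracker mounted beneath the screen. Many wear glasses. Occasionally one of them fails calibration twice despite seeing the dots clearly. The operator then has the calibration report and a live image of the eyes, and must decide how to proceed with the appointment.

Follow the tracker's normal troubleshooting, and exclude the trainee under the usual rule if it does not help. In a Vive Pro Eye, such a failure would first call for folding down the rubber flaps that glasses can push over the illuminators, and for warming the headset against fog. This tracker sits under a monitor, with no flaps or enclosure at the face, so those remedies do not apply.

1. Check the seating distance and chin rest height, because both eyes must be within the camera's working range.
2. Look at the eye image for glare or a rim crossing the pupil, as either can disrupt detection.
3. Have the trainee clean and reseat the glasses, and adjust the tracker angle as its manual allows, to move reflections off the pupil.
4. Recalibrate, using the trainee's own contact lenses if necessary, since these remove spectacle reflections.
5. Validate at all four micrograph positions, because a pass alone does not show that they can be told apart.
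6. If tracking remains inadequate, end the recording and note the reason, so that exclusions can be reported accurately.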